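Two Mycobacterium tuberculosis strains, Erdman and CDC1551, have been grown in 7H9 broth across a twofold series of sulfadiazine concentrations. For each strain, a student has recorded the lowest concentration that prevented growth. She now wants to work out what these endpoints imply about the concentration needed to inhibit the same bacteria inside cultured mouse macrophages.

Most people would carry the broth values straight over. However, sulfonamide susceptibility depends on methylfolate recycling, which requires MetH or MetE. CDC1551 has defective MetH, leaving only MetE, which vitamin B12 represses. Broth lacks B12, whereas macrophages apparently provide it. It follows that folate can become trapped intracellularly, making CDC1551 much more susceptible than broth suggests.

Therefore, measure MICs unsupplemented, with 1 µM B12 initially, and with B12 plus 1 mM methionine, alongside MetH-intact Erdman. Provided drug-free controls grow, calculate MIC without B12 divided by MIC with B12. A large, CDC1551-specific shift that persists with methionine supports trapping over simple starvation.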